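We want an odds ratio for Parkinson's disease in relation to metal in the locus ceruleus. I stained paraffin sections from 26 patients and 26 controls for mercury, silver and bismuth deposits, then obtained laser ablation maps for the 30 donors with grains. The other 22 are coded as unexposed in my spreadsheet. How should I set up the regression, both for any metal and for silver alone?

Map adjacent sections from those 22 donors before fitting anything. Autometallography is sensitive only to reactive inorganic deposits, whereas ablation registers any chemical form. Half or more could change category, mostly through silver, which could substantially shift your odds ratios. Evidence for that fraction is slim, so calculate it in each group.

Then model staining and mapped metals separately, because each method misses cases, and code double negatives as "undetected". A silver map does not establish silver grains. That claim requires their loss after potassium cyanide pretreatment of a neighbouring section, performed with cyanide precautions.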